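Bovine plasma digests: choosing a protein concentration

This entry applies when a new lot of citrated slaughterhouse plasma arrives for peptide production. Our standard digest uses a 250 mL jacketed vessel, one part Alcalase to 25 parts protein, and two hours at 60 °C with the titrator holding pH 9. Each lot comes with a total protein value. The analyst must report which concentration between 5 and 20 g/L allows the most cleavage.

The word "citrated" is a reminder that this stock contains anticoagulant and blood salts as well as protein. Adding water leaves their amount per unit of enzyme unchanged. Expect dialysable material to depress measured hydrolysis by about a third at the bottom of this range and up to half at the top. Even two dilute runs that agree can both be low.

1. Set aside untreated plasma, because you need it to measure what dialysis changes.
2. Dialyse the rest against cold distilled water through a membrane rated near 14 kDa. This retains the main proteins while small solutes escape, and it is the step that most affects the result.
3. Renew the bath until its conductivity settles near the fresh water value, about 1 µS/cm. Elapsed time alone does not demonstrate removal.
4. Determine protein again, since dialysis alters its concentration. Use this result for every dilution and enzyme addition.
5. Digest both preparations at 5 and 20 g/L at least, so that both level and trend can be compared.
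6. Compute the degree of hydrolysis as DH (%) = 100 × V × N / (m × α × h). V is mL of base, N is normality, m is grams of protein, α is 0.992 under our conditions, and h is 8.3 meq/g.
7. Compare the series. Dialysed values should be higher and nearly level, and a slope that disappears should not be credited to protein concentration. Check the gap with a free amino group assay to help rule out titration artefacts.
8. If peptide composition matters, stop digests at equal DH and compare size profiles. Lower loadings can yield more small peptides at the same DH.

This guidance rests on one enzyme and one plasma source. The responsible solutes are unknown, so add citrate back to dialysed plasma before blaming it. Use untreated results to predict any process that will run on untreated plasma.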